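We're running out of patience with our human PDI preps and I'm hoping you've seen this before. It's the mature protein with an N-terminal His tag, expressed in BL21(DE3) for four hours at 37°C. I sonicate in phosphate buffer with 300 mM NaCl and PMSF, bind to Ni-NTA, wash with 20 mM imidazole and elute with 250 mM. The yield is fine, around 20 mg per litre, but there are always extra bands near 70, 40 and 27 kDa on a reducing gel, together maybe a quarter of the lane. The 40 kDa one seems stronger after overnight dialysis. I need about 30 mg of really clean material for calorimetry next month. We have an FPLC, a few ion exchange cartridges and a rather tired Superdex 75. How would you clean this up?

I'd add an ATP wash on the nickel column, then run anion exchange the same day. The 70 kDa band is probably DnaK, the growing 40 kDa band a PDI fragment, and the 27 kDa band SlyD or another fragment. An anti-His blot will flag fragments that retain the tag, and mass spectrometry can settle the rest.

Grow 4 litres to allow for losses, inducing overnight at 18°C with 0.2 mM IPTG. Lyse cold with an EDTA-free inhibitor cocktail, and use only just enough resin so PDI outcompetes contaminants. Wash with 20 column volumes containing 5 mM ATP, 10 mM magnesium chloride and 100 mM KCl to release DnaK, then with 30 to 40 mM imidazole.

Add 2 mM EDTA to the eluate and desalt into 20 mM Tris pH 8, 50 mM NaCl and 1 mM EDTA. Load a 5 mL Q cartridge, splitting the batch if necessary, and run to 600 mM NaCl over 20 column volumes. PDI is acidic and binds well, but so does SlyD, so pool narrowly.

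Your Superdex 75 may remove residual 27 kDa material but won't resolve DnaK, so borrow a Superdex 200 for polishing. If fragments persist, add a C-terminal Strep tag to select full-length protein.

Before dialysing for calorimetry, check that an aliquot stays intact overnight at room temperature.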